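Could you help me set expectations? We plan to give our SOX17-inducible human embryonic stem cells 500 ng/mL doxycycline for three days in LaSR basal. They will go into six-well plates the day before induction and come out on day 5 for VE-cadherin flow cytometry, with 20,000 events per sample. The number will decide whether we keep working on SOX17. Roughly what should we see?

You are resting a decision about a gene on one way of growing the cells. Any such number belongs to the gene and the handling together, so it may say little about what the gene can do.

Your cells stay in one well throughout, and SOX17 treated that way can give under 5% positive cells. The identical induction with sparse replating can give about 44%, without added growth factors. The reason is unknown, and some lines do well undisturbed, but be ready for a misleadingly poor result.

Before deciding, add wells that you dissociate with Accutase on day 2. Reseed at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632, keeping doxycycline on. Run both versions in mTeSR and plain DMEM/F12 too, since base medium alone can shift ETV2 conversion threefold, though SOX17's preferences may differ. Keep SOX17 until you have those comparisons.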